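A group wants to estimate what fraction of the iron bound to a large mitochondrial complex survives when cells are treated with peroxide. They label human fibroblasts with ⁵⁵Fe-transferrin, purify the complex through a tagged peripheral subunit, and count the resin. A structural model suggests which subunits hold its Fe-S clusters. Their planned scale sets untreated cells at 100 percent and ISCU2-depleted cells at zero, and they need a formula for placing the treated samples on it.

Counts on the resin arise from iron bound within the complex and from iron carried along nonspecifically. Per milligram of input protein, write C = S + B, where S is the specific signal and B is background.

1. Untreated cells give C₀ = S + B. If a fraction f survives peroxide and background is unchanged, treated cells give Cₜ = fS + B.
2. A zero reference Z gives the estimate (Cₜ − Z)/(C₀ − Z). This equals f only when Z = B, so the reference must remove S while preserving B.
3. ISCU2 depletion can violate that condition. The cells sense iron shortage, take up more, and accumulate it in mitochondria, where it probably aggregates and co-purifies. Even with all clusters gone, Z = kB, where k may be well above one.
4. The denominator becomes S − (k − 1)B. When untreated counts are three times background, S = 2B, so the denominator vanishes at k = 3 and turns negative beyond it. The supposed zero can exceed the untreated sample despite a real cluster. Subtracting control resin from depleted cells is not a validated solution, because it may not trap the same amount of iron.
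5. Depleting the ligating subunits can remove S without altering iron regulation. Silence them for every cluster in the particle, keep the tag on a non-ligating subunit, and call the resulting counts L.
6. Verify that lysate ⁵⁵Fe per milligram is similar in all conditions, including peroxide. Confirm that L approaches the counts from an unrelated mitochondrial protein with the same tag, and blot for bait and partners to detect changes in recovery or assembly.
7. If those checks hold, calculate f ≈ (Cₜ − L)/(C₀ − L). This measures retained iron and does not identify cluster type.

Evidence on the size of k is sparse, and laboratories disagree. Gauge it locally by comparing control-resin counts, along with lysate iron, before and after ISCU2 depletion.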